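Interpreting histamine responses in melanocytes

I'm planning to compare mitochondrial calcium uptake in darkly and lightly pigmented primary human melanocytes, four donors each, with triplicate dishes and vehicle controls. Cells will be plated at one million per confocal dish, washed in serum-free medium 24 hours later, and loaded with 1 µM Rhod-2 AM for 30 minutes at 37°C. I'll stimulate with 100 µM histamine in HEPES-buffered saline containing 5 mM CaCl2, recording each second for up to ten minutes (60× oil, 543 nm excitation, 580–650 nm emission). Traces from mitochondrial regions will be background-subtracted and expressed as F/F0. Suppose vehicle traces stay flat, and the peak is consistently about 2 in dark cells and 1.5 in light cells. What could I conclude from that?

Rhod-2 imaging was developed largely in unpigmented cells, and it assumes that light passes freely and that baseline fluorescence comes from responsive dye. Melanin absorbs at both of these wavelengths, so I wonder whether pigment could create the difference. Steady absorption multiplies F and F0 by the same factor and cancels, as do simple differences in dye amount or mitochondrial mass. Flat vehicle traces also argue against appreciable drift from illumination or pigment heating.

What would not cancel is a constant added signal, such as pigment fluorescence or dye trapped in melanosomes. That would inflate F0 and shrink the response mainly in dark cells, which is opposite to the observation. To turn a true peak of 2 into 1.5, about half the baseline in the light cells would have to be unresponsive signal absent from dark cells. I see no good reason to expect that.

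I also need the signal to be mitochondrial, since some Rhod-2 can remain in the cytosol. Its cationic ester, warm loading and confocal selection of mitochondrial regions all favour the intended compartment. A mitochondrial marker and loss of the response after uncoupling would confirm this, but nothing here suggests that cytosolic dye accounts for the contrast.

I would conclude that histamine evokes a larger relative rise in mitochondrial calcium signal in the dark melanocytes, with about twice the fractional fluorescence increase under these conditions. Greater mitochondrial uptake is the likeliest reading. I would not translate that into twice as much calcium, because the dye is nonlinear and F/F0 depends on resting calcium. Nor does it establish greater uniporter activity or a causal link with pigmentation, since histamine might deliver more calcium to the mitochondria in dark cells. Measuring the cytosolic response, then uptake in permeabilised cells at fixed calcium, would separate greater supply from greater uptake capacity.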